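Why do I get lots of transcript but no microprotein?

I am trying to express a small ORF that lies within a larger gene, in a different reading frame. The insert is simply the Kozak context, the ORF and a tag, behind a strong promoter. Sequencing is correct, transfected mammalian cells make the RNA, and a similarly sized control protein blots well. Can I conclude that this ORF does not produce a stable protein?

Not yet. Try putting its own leader back first. A Kozak motif does not guarantee initiation, and some starts are largely skipped once the sequence farther upstream is gone. Restoring it can increase expression even when it brings competing AUGs along.

Transfect your present construct beside one extending to the natural transcript's 5′ end and another with that extension's AUGs mutated. Measure both RNA and protein. The AUG-free version is the one to try for production, while the intact version preserves regulation. Any real band should vanish when you mutate the ORF's own start.

To check for skipping directly, tag the product of a downstream, out-of-frame AUG in each construct, keeping their 3′ regions identical. At similar RNA levels, a bypassed start gives less microprotein and more downstream product.

Stay with plasmids for these tests if you plan to use plasmids. Transfecting mRNA may narrow the difference, and an extract may favor the very construct that fails in cells.

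This behavior is not widely documented, and plenty of small ORFs need no help, so rescue is not guaranteed.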